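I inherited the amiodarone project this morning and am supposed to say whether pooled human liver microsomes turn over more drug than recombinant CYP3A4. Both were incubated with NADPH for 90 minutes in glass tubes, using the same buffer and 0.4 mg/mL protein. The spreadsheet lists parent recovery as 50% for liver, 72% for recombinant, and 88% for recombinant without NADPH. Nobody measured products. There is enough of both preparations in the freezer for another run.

The obvious move is to subtract both results from 88 and credit liver with 38% turnover. But that 88 describes only the recombinant preparation. Amiodarone is very hydrophobic, and background losses can sit tens of points apart despite matching glassware and protein. If liver also returns 50% without NADPH, my subtraction will have invented the entire effect. Calling it preliminary would not rescue it.

So I am recording liver as 50% recovered, with the fraction metabolized undetermined. The evidence for such differences is too narrow to supply a correction factor. I have to measure this one.

I need replicates of both preparations with and without NADPH, a microsome-free blank, and non-expressing host microsomes with NADPH. I will sample from time zero, extract identically, and check recovery against what I added. Within each preparation, percent depletion will be 100 × (parent without NADPH − parent with NADPH) / starting parent.

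I will also order desethylamiodarone standard and check our stock for it. If background rivals depletion, early linear product formation becomes my comparison. Any large gap between products and depletion goes down as unexplained.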